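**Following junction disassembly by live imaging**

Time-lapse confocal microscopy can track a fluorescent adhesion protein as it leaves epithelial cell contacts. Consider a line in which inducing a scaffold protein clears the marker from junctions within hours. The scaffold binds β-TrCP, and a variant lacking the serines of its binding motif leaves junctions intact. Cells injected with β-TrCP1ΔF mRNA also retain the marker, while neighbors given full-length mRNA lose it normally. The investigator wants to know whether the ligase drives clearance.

Single-cell resolution does not change what these perturbations test. The variant lacks a working docking site, and the truncated receptor masks that site. Any protein that normally lands there could be excluded in both cases. Neighbors given full-length receptor offer limited reassurance, since that form might dissociate more readily. The movies therefore establish a requirement for the motif. Assigning the effect to the ligase takes removal of the cell's own receptor.

Begin by depleting each paralog, and then both, with independent siRNAs. Measure the remaining protein where antibodies allow, and verify that a known β-TrCP substrate is stabilized. Loss of clearance should be reversible with an siRNA-resistant receptor. Continued clearance is reported as "persisting after knockdown," along with any reduction. It cannot demonstrate independence, even when the known substrate is stabilized.

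For every condition, image induced and uninduced cells with identical settings. At a fixed time, calculate:

Retention = junction intensity with scaffold / junction intensity without scaffold

Both values must come from the same depletion condition, because receptor loss may itself alter junctions. Retention near one indicates abolished activity, a value matching control cells indicates intact activity, and an intermediate value indicates a reduction. Measure total marker and barrier function separately, since relocation can continue when degradation stops.

The most informative step is to delete both paralogs and then restore the receptor. Film the normal scaffold beside its variant in parental, deleted and restored cells. When deletion makes the two scaffolds behave alike and restoration separates them again, motif-dependent clearance requires the ligase in that line. Any clearance they share is motif-independent. When the normal scaffold still clears more marker after deletion, the motif probably has a role beyond recruiting β-TrCP.

These cautions derive from a single protein, HIV-1 Vpu, for which reports conflict. Perform the deletion and restoration in the line being imaged before assuming either outcome.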